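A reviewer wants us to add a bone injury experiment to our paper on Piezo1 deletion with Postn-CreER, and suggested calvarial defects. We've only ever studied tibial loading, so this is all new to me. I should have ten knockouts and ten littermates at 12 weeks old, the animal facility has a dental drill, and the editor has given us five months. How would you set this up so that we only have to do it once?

I'd use one small parietal defect, since a critical-size hole heals too poorly to reveal impairment.

1. Submit the animal protocol amendment now and practice on cadavers with an experienced surgeon.
2. Give both groups tamoxifen, typically 75 mg/kg for five days beforehand, then on days 1, 3 and 5, because injury induces Postn.
3. Under isoflurane with buprenorphine, drill a 1 mm hole with saline irrigation, sparing sutures and dura. Work blinded, balancing sex and genotype across days.
4. Collect all mice at five weeks, adding a live scan at two if available.
5. Measure bone volume in a fixed cylinder by microCT at 10 microns or finer, then section through the center. Include at least 0.5 mm of flanking bone in both.
6. Trace outer, leading-edge and dural new bone separately, prespecifying the recombined sites as primary. Most new bone tends to be dural, so CT can miss an effect if your driver spares the dura.

Pilot two or three reporter mice first on the same tamoxifen schedule to confirm healing and map recombination. Failing that, map Piezo1 loss in sections.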